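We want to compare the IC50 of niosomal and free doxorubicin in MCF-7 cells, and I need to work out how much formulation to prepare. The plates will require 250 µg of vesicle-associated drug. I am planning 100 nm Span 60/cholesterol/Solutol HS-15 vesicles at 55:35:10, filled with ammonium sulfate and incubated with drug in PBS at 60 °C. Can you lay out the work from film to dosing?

Do the drug incubation at room temperature in pH 9 Tris. Expect roughly 55–70% measured entrapment, against about a fifth with your plan, which would put around three times as much carrier on the cells per dose. Heat works against loading, likely by dissipating the gradient. The temperature and buffer effects are established for the unextruded 45:45:10 version of your vesicles and probably apply to yours.

1. Make a film from 120 µmol of your mixture in chloroform. Hydrate it with 5 mL of 120 mM ammonium sulfate above 53 °C, sonicate, and extrude at 100 nm.
2. Run 1 mL of cooled vesicles through a gel filtration column in 0.1 M Tris, pH 9.0, and collect 5 mL.
3. Combine 4.5 mL with 0.5 mL of 1 mg/mL doxorubicin in saline, and allow 60 minutes on the bench. This should yield about 275–350 µg before handling losses.
4. Treat no-gradient vesicles and a drug-only tube identically, assaying total and supernatant drug before and after. Tris about doubles the unheated PBS figure, but much of its uptake occurs without a gradient and may be surface-bound or precipitated drug.
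5. For the assay, retain some suspension and spin the rest at 4 °C. Dilute suspension and supernatant alike in 1:1 isopropanol and Tris, and read against matched standards at 482 nm. Percent entrapment equals 100 × (1 − supernatant/total). Suspect binding, precipitation or degradation if a control reads as high as the batch or the total shrinks.
6. Transfer the loaded vesicles into sterile physiological buffer and assay their drug content again.
7. Dose cells with matched concentrations of free and niosomal drug, include empty vesicles at matched carrier levels, and fit the viability curves.

Prepare two unheated Tris loadings to cover losses, and calculate your IC50 from the assayed doses.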